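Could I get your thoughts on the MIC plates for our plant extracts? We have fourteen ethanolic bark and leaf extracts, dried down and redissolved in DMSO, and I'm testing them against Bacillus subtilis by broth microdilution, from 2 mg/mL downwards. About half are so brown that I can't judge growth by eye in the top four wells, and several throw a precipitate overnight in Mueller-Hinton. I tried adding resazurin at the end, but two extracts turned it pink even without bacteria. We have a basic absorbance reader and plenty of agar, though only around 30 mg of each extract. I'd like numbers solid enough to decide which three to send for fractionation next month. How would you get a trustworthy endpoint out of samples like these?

I'd switch to agar dilution in 24-well plates. You score growth on the surface, so colour and precipitate hardly matter, and you have enough material.

1. Make 100 mg/mL stocks and twofold dilutions in DMSO. Mix 10 µL into 490 µL of Mueller-Hinton agar at 50 °C per well, giving 2 mg/mL down to about 16 µg/mL in 2% DMSO. Keep the plate warm and mix each well immediately.
2. Dry the surface, then spot 2 µL containing about 10^4 CFU from a young, vegetative culture.
3. Include a 2% DMSO growth control, a vancomycin or tetracycline series, and an uninoculated top concentration of each extract, since bark can carry Bacillus spores.
4. Incubate for 16 to 20 hours at 35 °C and read under angled light. The MIC is the lowest concentration without growth, ignoring a single colony or faint haze.
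5. Repeat on three days and take the median. Each series uses about 2 mg, so allow 8 mg per extract including controls and losses.

If a spot is ambiguous, streak it onto plain agar alongside a control spot to see whether it has grown substantially. Skip resazurin for the ranking, because reducing extracts can mimic growth. Absorbance with matched extract blanks is only dependable for the pale, soluble samples.

Agar can understate the activity of poorly soluble compounds, so confirm your best five in broth by viable counts. Plate tenfold dilutions at time zero and after overnight incubation. No increase over the inoculum means inhibition, and a three-log drop means killing. This is also your fallback if an extract won't disperse in agar.

When choosing, treat twofold differences as ties. MICs around 100 µg/mL or below are promising, while those above 1 mg/mL rarely repay fractionation. Brown extracts that precipitate in broth are often rich in tannins, so retest the finalists after treatment with polyvinylpolypyrrolidone. Favour those that stay active, unless polyphenols are what you're after.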